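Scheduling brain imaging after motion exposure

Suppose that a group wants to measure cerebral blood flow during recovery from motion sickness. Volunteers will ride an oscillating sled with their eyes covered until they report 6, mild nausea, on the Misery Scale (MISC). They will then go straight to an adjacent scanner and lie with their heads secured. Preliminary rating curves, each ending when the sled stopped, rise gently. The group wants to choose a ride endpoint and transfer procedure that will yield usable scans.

End the ride before nausea begins, at the first rating of 4 or higher. A limit of 5 preserves more data, but avoidance takes priority when a person will be lying restrained and could inhale vomit.

Mild nausea offers no reliable time for transfer. With strong, continued oscillation stopped at 6, allow for retching or vomiting in up to about a quarter of rides, potentially within half a minute. A gentle or level curve does not exclude this, and records that finish with the motion conceal what follows.

Instruct volunteers to speak as soon as symptoms change, and never add riding time because the trend seems benign. Keep them upright and observed before scanning, and postpone the scan if symptoms grow. For steady rises, final MISC divided by ride duration still provides a susceptibility measure.

Earlier endpoints have not been shown to prevent vomiting, so rehearse outside the scanner and record through recovery. Count episodes by volunteer and by ride. Even 15 uneventful volunteers would leave a possible risk of about 3/15, or 20%.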